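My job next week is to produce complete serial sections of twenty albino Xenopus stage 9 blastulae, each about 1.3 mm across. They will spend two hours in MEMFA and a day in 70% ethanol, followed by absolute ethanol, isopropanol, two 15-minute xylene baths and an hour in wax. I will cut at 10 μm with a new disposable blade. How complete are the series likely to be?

A dull edge is the usual fear with serial sections, but the blade will be new. I am less sure about treating a small object as though it must be quick to soak through. Diameter tells me how far a liquid must travel, but says nothing about how easily it moves. Tightly packed contents may keep an earlier bath long enough to obstruct a later one.

These blastulae are crammed with yolk. It probably releases alcohol slowly, and a single hour in wax would offer little chance to recover. So I expect a risk of soft centres and missing vegetal cells, leaving gaps in the series, although I cannot predict how many. I might then blame xylene brittleness and shorten the very step that needed lengthening.

For yolky early Xenopus embryos, overnight clearing is reported to improve sectioning. That rests on one laboratory's experience, so spares go first. After an hour each in absolute ethanol and isopropanol, I will put them into pure xylene at six in the evening and take them out at eight, within the 12–16 hour working range. They then get one hour of paraffin at 65°C. If the yolk holds and the blastocoel roof is intact, the twenty follow.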